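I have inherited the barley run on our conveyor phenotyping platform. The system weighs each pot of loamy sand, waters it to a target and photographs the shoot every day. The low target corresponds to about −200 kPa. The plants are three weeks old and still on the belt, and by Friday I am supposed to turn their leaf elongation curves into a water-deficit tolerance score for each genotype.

What does the target weight actually control? It fixes water content, but that also sets soil strength. A soil like this can go from about 0.3 MPa wet to 1 MPa at our low target, even when loosely packed. Wheat leaves shorten at 0.75 MPa with all the water they need, and the cameras cannot tell me why a leaf is short. My score could mostly describe how each genotype reacts to impeded roots.

I need to get a 2 mm, 30° cone into spare pots across the watering range and convert the logged weights into both resistance and matric potential. Big genotypes will have reached hard soil earlier.

At harvest I will compare root diameters, provided nitrate supply was equal. Thicker roots in dry pots would suggest impedance.

Since I am borrowing indirect evidence from wheat, I will also request weighted and unweighted wet sand columns to see whether strength alone reproduces the barley ranking. Friday's score will be labelled "response to moderate soil drying", with a note that water shortage is unproven as the cause.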